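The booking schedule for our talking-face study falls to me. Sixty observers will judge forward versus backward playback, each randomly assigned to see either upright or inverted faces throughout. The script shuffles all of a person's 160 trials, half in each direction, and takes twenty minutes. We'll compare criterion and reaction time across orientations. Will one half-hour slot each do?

Inversion is a striking abnormality sitting alongside the one being judged. When such a feature flips between trials, it can shift answers and slow them, probably because people link it to the response options and must keep readjusting. That's how interleaved upright faces could gain "forward" answers while inverted ones lose speed, and it would call for counterbalanced orientation blocks with a break.

But that requires orientation to change within someone's session, and each of my observers sees just one. The shuffle only reorders clips and playback directions, which must be unpredictable anyway. I'll keep the script and book sixty half-hour slots, leaving ten minutes in each for consent and instructions.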